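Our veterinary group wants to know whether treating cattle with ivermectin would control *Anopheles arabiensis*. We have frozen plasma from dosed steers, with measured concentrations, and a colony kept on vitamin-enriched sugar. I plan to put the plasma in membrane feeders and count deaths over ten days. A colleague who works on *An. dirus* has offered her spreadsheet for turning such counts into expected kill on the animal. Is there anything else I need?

Leave her conversion aside. Compared with whole blood, plasma weakens ivermectin's effect in *An. dirus* but strengthens it in *An. minimus*, so your species could go either way. Add fresh, compatible bovine red cells to a hematocrit of 0.35, and multiply plasma concentrations by 0.65. Verify this mixture against fresh blood at matched, partly lethal concentrations.

Also restrict vitamins to the first 48 hours of adult life, then give 10% sucrose. Longer supplementation can inflate the LC50, whereas a brief course seems to aid survival with little distortion. Confirm that in your colony against sucrose-only females.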